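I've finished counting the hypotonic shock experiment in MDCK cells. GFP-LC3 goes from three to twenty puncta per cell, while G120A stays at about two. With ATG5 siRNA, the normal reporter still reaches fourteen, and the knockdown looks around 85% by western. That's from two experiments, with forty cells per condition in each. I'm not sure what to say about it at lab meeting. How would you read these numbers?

Hypotonic shock probably drives lipidation-dependent LC3 puncta, and the flat G120A control is good evidence against simple aggregation. ATG5 dependence is still unresolved. Assuming the same baseline, knockdown cuts the increase from seventeen puncta to eleven, or about 35%.

That modest effect is unsurprising. A little residual ATG5 can support substantial lipidation, so an 85% knockdown often leaves much of the response and doesn't establish ATG5 independence. Look at the individual cells too: a mix of nonresponders and full responders would suggest uneven knockdown. Less likely, recruitment doesn't need lipidation, and G120A stays diffuse because endogenous lipidated LC3 outcompetes it.

At lab meeting, I'd say, "Hypotonic shock increases LC3 puncta about sevenfold, while G120A stays diffuse in cells with endogenous LC3. ATG5 knockdown gives a partial reduction in two preliminary experiments, so a lipidation requirement still needs confirming." Show the cells colored by experiment with both means marked, and skip the p value, since n is two.

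Next, run a third repeat with nontargeting and ATG5 siRNA, each with and without shock, and blot for LC3-II. Include starvation plus bafilomycin to see whether the knockdown blocks a known ATG5-dependent response. Then test both reporters, with and without shock, in an ATG5 knockout confirmed to lack LC3-II. A lost response that returns with rescue supports the requirement. If shock recruits both to membranes in the knockout, lipidation is dispensable.

Someone may ask whether these are autophagosomes. Hypotonic shock can put LC3 on single endolysosomal membranes through CASM, so call them puncta for now. Suppression by 100 nM bafilomycin, with persistence after ULK1 inhibition, would support that route.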